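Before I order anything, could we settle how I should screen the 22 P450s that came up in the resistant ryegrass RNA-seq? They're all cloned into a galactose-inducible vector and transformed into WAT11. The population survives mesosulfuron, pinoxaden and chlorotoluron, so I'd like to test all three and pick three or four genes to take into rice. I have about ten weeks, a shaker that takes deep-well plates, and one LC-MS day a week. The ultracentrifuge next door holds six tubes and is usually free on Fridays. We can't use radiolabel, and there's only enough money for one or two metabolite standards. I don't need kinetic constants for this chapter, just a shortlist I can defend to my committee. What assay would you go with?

I'd use LC-MS on whole cells in deep-well plates for all three herbicides, and also test all 22 on mesosulfuron in microsomes, because either format can miss activity. Intact yeast can miss nicosulfuron turnover, probably through poor uptake, and mesosulfuron may behave likewise. Pinoxaden can give product in cells but none in microsomes, so keep those hits even if microsomes disagree.

Grow in selective glucose medium, switch to 2% galactose, and add each herbicide separately at about 50 µM, keeping solvent below 1%. Shake 0.5 mL cultures under breathable seals at 28 °C for 24 to 48 hours, then add an equal volume of acetonitrile and spin. Include empty vector, cell-free medium and, ideally, a known metabolizer of each herbicide in each format, such as CYP81A10v7 for chlorotoluron. Without one, treat negatives as unresolved. Triplicates come to about 75 injections if you pool the three herbicides' extracts.

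Microsomes will take four spins, about two Fridays. Incubate 2.5 mg/mL protein with 200 µM mesosulfuron at pH 7.5 and 28 °C for up to two hours, with and without 1 mM NADPH.

Look for hydroxylation (+16) and demethylation (−14), supported by MS/MS. Pinoxaden readily hydrolyzes, so track its active acid and that compound's oxidized products.

Allow two weeks for a pilot, three for screening and the rest for repeats on your best five plus vector. Rank within each herbicide and format, then choose on breadth, reproducibility and overexpression in the resistant plants, since yeast expression varies between genes. Buy standards only once you know which metabolites matter.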